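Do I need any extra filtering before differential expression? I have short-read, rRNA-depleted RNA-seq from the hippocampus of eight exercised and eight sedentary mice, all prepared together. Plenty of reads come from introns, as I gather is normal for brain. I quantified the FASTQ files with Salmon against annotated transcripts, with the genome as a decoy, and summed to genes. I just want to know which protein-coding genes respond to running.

The usual route is to check sample quality and trust the mapping, and its weakness appears when that mapping includes discovering introns. STAR and HISAT2 can split an unspliced read between two similar repeats lying close together. The resulting junction may have a canonical motif, a long overhang and support in every animal. Depleted brain libraries carry a severalfold larger share of such alignments than poly(A) libraries do. Anyone assembling transcripts or counting novel junctions from them should first run EASTR, which screens on similarity between the flanks and their copy number in the genome.

You used Salmon, though. It matches reads to transcript sequences you supplied and never proposes a new intron. Your decoy also helps keep intronic reads from being forced onto those transcripts. You have no discovered junctions to screen.

So go ahead. Import the estimates with tximport, drop genes with very low counts, inspect a PCA plot for outliers, and fit exercise group in DESeq2. Report fold changes with adjusted p-values.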